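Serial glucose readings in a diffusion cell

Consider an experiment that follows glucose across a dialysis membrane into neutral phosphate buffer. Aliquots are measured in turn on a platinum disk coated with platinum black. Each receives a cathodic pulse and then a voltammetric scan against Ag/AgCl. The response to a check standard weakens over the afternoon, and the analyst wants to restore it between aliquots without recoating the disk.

Cleaning is chosen for the metal that oxidizes the sugar. Where nickel does so and platinum merely supplies hydroxide, positive holds impair reuse, probably by retaining gluconate, and about −0.2 V is preferred. This electrode contains only platinum, so ordinary oxidative cleaning applies. After each scan, step briefly into the platinum oxide region to remove adsorbed residues, then step below the oxide reduction peak to regenerate the metal. Take both potentials from a blank voltammogram, and verify that the check standard now gives a stable current.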